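A dark clump of nuclei sits in a dish of glowing cells. A fluorescent reporter virus has fused these cells, and in dying they have lost their glow. Score infection by fluorescence, and you call the worst affected cells uninfected.

Or take a blood analyser that recognises neutrophils by an enzyme they contain. Isolating the cells makes them release that enzyme, so some stain weakly and are counted as monocytes, a different white cell. In both cases, the cells remain while their identifying signal fades.

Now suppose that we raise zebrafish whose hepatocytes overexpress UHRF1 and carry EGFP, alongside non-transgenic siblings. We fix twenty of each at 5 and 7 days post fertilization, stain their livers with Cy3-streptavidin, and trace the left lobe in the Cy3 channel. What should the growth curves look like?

Again we are finding cells by something they must maintain, and disturbed cells may stop maintaining it. Streptavidin binds the liver's own biotin, our counterpart of the glow and the enzyme. These transgenic livers stain on day 5 but lose staining by day 7, probably because hepatocyte functions fail. Siblings keep theirs. So the transgenic curve will plunge, even to zero, with liver still present.

One stain throughout does not guarantee comparable areas. Here, unlike in the dish, the green fluorescence lasts, so use it. Confirm that EGFP survives fixation, and trace the same day 5 lobes independently in both channels. If the areas agree, trace transgenics by EGFP and siblings by streptavidin at both ages.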